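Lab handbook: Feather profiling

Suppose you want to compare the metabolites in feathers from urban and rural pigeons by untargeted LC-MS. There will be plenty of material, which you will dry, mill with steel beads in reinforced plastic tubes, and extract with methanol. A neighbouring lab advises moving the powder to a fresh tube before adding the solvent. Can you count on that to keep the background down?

For hair, yes. It gives less contamination than extracting in the milling tube, though some may remain. The benefit is not established for feathers, but the step is cheap, so use it.

1. Pour the dry powder into a clean, tared tube without scraping or rinsing, so the used tube and beads never meet the methanol.
2. Weigh it before adding solvent, because some powder stays behind.
3. Process milled, mock-transferred blanks to reveal the remaining background.
4. Divide each intensity by the transferred mass, so that uneven losses do not distort your comparison.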